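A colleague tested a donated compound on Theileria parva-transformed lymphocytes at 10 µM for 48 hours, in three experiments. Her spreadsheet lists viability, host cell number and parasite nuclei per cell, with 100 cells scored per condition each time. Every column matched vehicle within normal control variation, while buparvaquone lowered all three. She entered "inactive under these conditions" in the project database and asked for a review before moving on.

Most people would compare the compound with the controls and accept the negative, and here that is right. Such a call is unsafe when it rests on host viability alone, because transformed cells can grow normally for days despite a substantial loss of parasites. Her spreadsheet, however, includes parasite nuclei per cell. That count stayed at the vehicle level and fell with buparvaquone, so she measured the parasite with an assay able to show a reduction. Approve the entry, with the dose and exposure time attached, and let her move on.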